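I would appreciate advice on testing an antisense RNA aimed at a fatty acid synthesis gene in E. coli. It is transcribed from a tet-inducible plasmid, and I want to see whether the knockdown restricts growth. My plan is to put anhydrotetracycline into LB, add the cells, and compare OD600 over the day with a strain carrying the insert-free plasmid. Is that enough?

Change when you add the inducer. Exposure from the outset can slow an insert-free tet-vector strain, even though plasmid-free cells tolerate it, and that could mask your knockdown. Bring three independent cultures of each strain to OD600 0.5, then give half of each 0.2 µg/mL anhydrotetracycline and half solvent. After two hours, calculate log2(final OD / OD at induction). Look for a larger loss of doublings with the antisense plasmid. This timing is unproven for your system, so verify that induction leaves the control's growth unchanged, and lower the dose otherwise.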